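Dear student,

A hasty reader would call an anxiety drug useless if it failed to reduce marble burying in mother mice tested with their pups. Yet such mothers hardly bury anything anyway. The generous baseline that the reader assumes belongs to nonlactating mice.

Similarly, someone giving mouse melanoma cells a respiratory inhibitor at a dose worked out in human cells may assume complete blockade. Respiration can persist, perhaps because the drug's binding pocket differs. Each person has judged one population by another's yardstick, which brings me to your plan.

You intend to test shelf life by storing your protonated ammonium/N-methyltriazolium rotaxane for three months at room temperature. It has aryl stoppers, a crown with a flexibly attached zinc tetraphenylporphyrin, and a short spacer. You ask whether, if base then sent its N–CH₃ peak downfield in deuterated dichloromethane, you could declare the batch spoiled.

Your idea of a healthy response is also imported, and will make sound material look faulty wherever it differs from the originals. Porphyrin-free shuttles are your nonlactating mice and your human cells. Their methyl goes upfield, but they have no porphyrin to shield it beforehand. You might throw away a good batch.

Fresh material of your kind shifts downfield too, by roughly 0.6 ppm. Most likely the dication curls up with its porphyrin beside the empty triazolium, and switching disturbs that arrangement. Please record both states before storage. Afterwards, compare the whole spectra, and accept that the compound still shuttles if the triazolium C–H gains about 1.5 ppm, its adjacent CH₂ gains 0.7, and the ammonium's flanking methylenes lose 1.2.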